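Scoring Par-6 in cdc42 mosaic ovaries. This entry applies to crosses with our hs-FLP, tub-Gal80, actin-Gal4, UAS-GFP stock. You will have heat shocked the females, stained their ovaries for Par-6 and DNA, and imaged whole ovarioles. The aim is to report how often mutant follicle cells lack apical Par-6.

Non-mutant follicle cells can become green from stage 6, probably because Gal80 no longer restrains Gal4.

1. Count only earlier chambers, because later false positives weaken the apparent defect.
2. Examine matched no-FLP females, because this timing is one lab's unquantified finding.
3. Mark later clones by loss of ubiquitin-driven nuclear GFP, which bypasses Gal4.
4. Dissect those gently and fix before pipetting, since damage removes GFP and Par-6 from healthy-looking cells.
5. Look for twin spots and distrust residual GFP, because missing signal alone cannot establish genotype.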